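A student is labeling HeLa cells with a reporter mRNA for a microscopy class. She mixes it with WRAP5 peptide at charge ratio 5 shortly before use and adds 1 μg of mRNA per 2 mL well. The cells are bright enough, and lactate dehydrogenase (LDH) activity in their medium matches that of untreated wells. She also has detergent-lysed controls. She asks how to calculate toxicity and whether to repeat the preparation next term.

Each reading is background plus the damaged fraction times the releasable signal. Solving for that fraction gives percent toxicity = 100 × (treated − untreated) ÷ (lysed − untreated).

At membrane-damaging doses, fresh WRAP5 particles can be harsher than particles kept assembled at 4 °C for one to three months, possibly because free peptide declines. Her dose, however, is only 1 μg per 2 mL, which is ordinarily harmless even when fresh, and her numerator is about zero. Aging has no damage to remove. She should report the calculated value and keep mixing on the day.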